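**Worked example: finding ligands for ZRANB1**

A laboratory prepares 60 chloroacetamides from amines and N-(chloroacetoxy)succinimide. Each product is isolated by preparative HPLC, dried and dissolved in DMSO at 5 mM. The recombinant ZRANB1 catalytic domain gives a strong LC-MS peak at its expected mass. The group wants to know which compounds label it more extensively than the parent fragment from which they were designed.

These products were isolated by HPLC, which removes leftover activated ester. There is therefore nothing to quench, and the ordinary screen is appropriate.

Crude reaction mixtures need more care. They are often treated with hydroxylamine, which carries into the assay and can cause loss of intact-protein signal for certain targets, including ZRANB1. With such mixtures, each protein is tested for tolerance beforehand. Here neither hydroxylamine nor ester reaches the protein, so that test and its reagent blanks would add nothing.

Dilute each stock to 50 µM with 0.5–1 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl. Run a DMSO control and the purified parent at 50 µM alongside. After 24 hours at 4 °C, record the intact masses. Select compounds whose expected single adduct exceeds the parent's, and discard those that add more than once. Stronger labelling may simply reflect reactivity or lipophilicity, so examine the selectivity of the best compounds separately, for instance by competitive profiling in lysate.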